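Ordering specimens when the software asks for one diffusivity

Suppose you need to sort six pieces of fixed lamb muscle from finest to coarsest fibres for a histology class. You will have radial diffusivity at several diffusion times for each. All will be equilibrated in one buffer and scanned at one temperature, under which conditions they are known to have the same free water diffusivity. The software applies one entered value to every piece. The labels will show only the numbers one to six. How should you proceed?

Enter one reasonable free diffusivity, D0, and keep it identical for all six pieces. Fit the random permeable barrier model's time scale τ and density parameter ζ to each curve, calculate 2√(D0·τ)/ζ, and sort the resulting diameters.

The choice of D0 does matter when you need actual sizes or the gaps between them. Too high a value reduces diameters and draws them together, while too low a value enlarges and spreads them. It can also disturb an ordering when specimens carry different errors, as may happen if each is assigned its own axial diffusivity. Such work needs free regional fits, followed by refits at several D0 values.

Here the pieces share a true D0 and receive the same assumed one. Any error is therefore common to them all, and a common error preserves the diameter ranking. Since the labels carry nothing but rank, there is no need to calibrate D0 first. Ignore any permeability column, which these fits recover poorly.

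Run the single fixed-value analysis and number the pieces in the order it gives.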